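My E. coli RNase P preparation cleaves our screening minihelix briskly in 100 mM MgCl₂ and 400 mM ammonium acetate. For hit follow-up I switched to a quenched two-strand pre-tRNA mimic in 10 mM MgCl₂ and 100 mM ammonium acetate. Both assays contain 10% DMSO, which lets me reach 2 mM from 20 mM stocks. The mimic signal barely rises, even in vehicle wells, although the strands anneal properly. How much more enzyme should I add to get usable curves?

Leave the enzyme concentration alone until you have tried the reaction without DMSO. Your vehicle is the leading suspect. The same holoenzyme can work in 30% DMSO on a minihelix with abundant magnesium and salt, but lose activity above about 2% on a mimic in a leaner buffer. Extra enzyme might raise the signal while leaving that inhibition in place.

Set up mimic reactions containing 0, 0.5, 1, 2, 5 and 10% DMSO. Express each initial slope as a fraction of the solvent-free slope, and take the highest level that stays near one as your ceiling. If even the solvent-free reaction is sluggish, investigate the enzyme and substrate next.

A 2% ceiling would limit your present stocks to 400 µM, and reaching 2 mM would require 100 mM stocks. PEG 200 may be easier. Dissolve fresh solid in it, verify solubility, and titrate it likewise, aiming for 10% in the well. Then choose new read times within the linear phase, and put solvent-free wells on every plate so that any vehicle effect stays visible.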